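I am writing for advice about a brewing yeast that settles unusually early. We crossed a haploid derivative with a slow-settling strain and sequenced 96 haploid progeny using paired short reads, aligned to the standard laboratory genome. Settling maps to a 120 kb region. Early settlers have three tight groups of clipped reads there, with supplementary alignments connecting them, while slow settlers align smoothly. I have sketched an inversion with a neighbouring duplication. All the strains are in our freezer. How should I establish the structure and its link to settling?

Set the sketch aside and treat the groups as three candidate sites. Your brewing strain may contain DNA that the laboratory genome lacks. Reads from it can align to short repeats at unchanged sites and lose their remaining bases to clipping. Such groups are tight and cosegregate perfectly, so connecting them can turn one local change into a large, imaginary rearrangement. Steps 3 and 5 matter most.

1. Scan the entire region and tabulate every group, including the positions of mates and supplementary alignments.

2. Search the genome with both the aligned and the clipped parts. Be wary of short matches, a repeat common to several sites, and clipped sequence found nowhere.

3. Perform a separate long-range PCR across each site in early and slow settlers, with primers in cleanly mapped flanks. Allow for much larger products than the reference predicts, and sequence them with long reads. Your haploids help, because no shorter second allele competes. A site with the reference sequence in early settlers is probably intact.

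4. Assemble a consensus of the new allele and polish it with short reads. Splice it in where its flanks match, refining the junctions until carrier reads pass through without clipping.

5. Remap all 96 progeny and revisit all three sites. A complete explanation removes every original group, and slow settlers should now appear deleted for any added sequence. Leftover groups point to misassembly or an additional variant.

6. Call genotypes from coverage and junction reads, watching for intermediate lengths. Add genotype as a covariate and see whether the settling signal is absorbed. Causation needs a functional test, such as an allele swap.

7. Examine related Saccharomyces species before calling it an insertion, since the laboratory strain may have lost ancestral DNA.

Evidence for this artefact is too limited to say how common it is. Your sites may be true breakpoints, which is why each gets its own test.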